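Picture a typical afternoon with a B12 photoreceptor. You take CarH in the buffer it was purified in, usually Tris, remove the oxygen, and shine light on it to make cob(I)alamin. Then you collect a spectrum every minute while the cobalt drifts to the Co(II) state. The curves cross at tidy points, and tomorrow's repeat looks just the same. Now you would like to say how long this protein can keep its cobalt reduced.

A quick answer would sell the protein short, or blame stray oxygen without evidence. What you have timed is CarH in Tris, and its Co(I) survives longer in phosphate. Tidy, repeatable spectra cannot warn you, because every repeat contains the same buffer. So exchange the protein thoroughly into phosphate, and watch 388 nm in both buffers with pH, ionic strength, temperature, degassing and light held equal. We do not yet know why Tris does this, and you must measure the size of the difference yourself. Keep your Co(I) in phosphate, and name the buffer whenever you quote a lifetime.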